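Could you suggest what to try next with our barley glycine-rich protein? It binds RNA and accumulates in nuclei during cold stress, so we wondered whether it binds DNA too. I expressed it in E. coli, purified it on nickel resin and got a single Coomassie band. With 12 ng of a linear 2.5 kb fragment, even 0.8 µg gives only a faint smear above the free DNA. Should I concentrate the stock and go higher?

First digest part of the stock with RNase and titrate it beside a mock-incubated part of the same age. Coomassie does not reveal bacterial RNA, which may be blocking DNA binding, and concentrating the stock would concentrate that RNA too.

1. Per 500 ng of protein, start with 0.5 units of RNase A and 20 units of T1 for 30 minutes at 37°C. Settle on the lowest effective dose.
2. Spin the sample and confirm that the protein stays dissolved. Look for RNA on a stained gel, and expect an A260/280 near 0.5–0.7 after removing digestion products. If RNA persists or protein precipitates, try anion exchange or on-column 4–8 M urea washes with refolding.
3. Test 0.1–0.8 µg of each portion against your fragment. Include DNA alone, both portions without DNA, and DNA with each carried-over RNase amount, since RNase A can bind DNA.

Believe a shift if free DNA fades as protein rises and no control reproduces the band. Evidence for this masking comes from very few proteins, so let your paired titration decide whether yours is affected.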